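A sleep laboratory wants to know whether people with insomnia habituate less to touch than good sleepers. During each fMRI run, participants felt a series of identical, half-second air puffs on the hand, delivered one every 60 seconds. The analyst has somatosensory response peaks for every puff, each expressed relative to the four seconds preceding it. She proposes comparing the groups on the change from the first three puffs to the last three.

**1. When can a decline in BOLD amplitude give a false impression of habituation?**

Trouble arises when stimuli come so close together that each response lands on the undershoots of its predecessors. Those negative tails accumulate, and a group with weaker tails can seem to habituate less. In such blocks, the dip after stimulation must be measured and accounted for.

**2. Does that concern apply to these recordings?**

It does not, because the puffs are a minute apart. The response to a brief touch, including its undershoot, is essentially over in about half that time. Late puffs start from a recovered baseline just as early ones do, so there is no accumulated undershoot to match or adjust for.

**3. How should the analyst proceed?**

She should follow her plan. For each person, she subtracts the mean of the first three peaks from the mean of the last three and averages across runs. She then compares groups with Welch's t-test and reports a confidence interval. Given similar starting responses, a less negative change in insomnia would support weaker habituation.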